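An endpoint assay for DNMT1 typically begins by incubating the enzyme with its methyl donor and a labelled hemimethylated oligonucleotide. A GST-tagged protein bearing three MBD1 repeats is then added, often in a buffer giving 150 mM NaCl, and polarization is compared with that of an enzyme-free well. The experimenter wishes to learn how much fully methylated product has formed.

A quick reading of such a plate could declare an active enzyme inactive. At 150 mM NaCl, tandem MBD1 binds substrate about as well as product, so conversion changes little. Nonspecific electrostatic binding is the probable explanation.

The remedy is to detect at 400 mM NaCl, with 1.5 µM binding protein to offset the reduced affinity. Since salt inhibits DNMT1, two buffers are required. Carry out methylation without NaCl, then add an equal volume containing 800 mM NaCl and 3 µM tandem MBD1. Besides conferring selectivity, this halts the reaction and dislodges DNMT1, whose own binding would inflate polarization. Allow 10–15 minutes, and interpolate from standards containing 0–100% product after confirming their linearity.

Agreement among laboratories is incomplete, and each new probe or construct should be checked. Determine dissociation constants for substrate and product at salt concentrations from 150 to at least 400 mM, using up to several micromolar protein. Select conditions that give a high ratio of constants and near-saturable product binding, and work near √(Kweak × Ktight). It is unknown whether competitor DNA could replace the added salt.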